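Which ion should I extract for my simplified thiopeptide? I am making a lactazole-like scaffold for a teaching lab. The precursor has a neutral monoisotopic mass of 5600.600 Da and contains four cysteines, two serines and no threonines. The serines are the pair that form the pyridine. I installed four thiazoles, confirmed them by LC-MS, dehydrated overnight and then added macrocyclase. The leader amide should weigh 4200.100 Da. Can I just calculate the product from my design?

Yes. Look for the doubly charged ion at m/z 634.19.

The order of addition matters when a precursor has additional sites that can lose water. Natural lactazole precursor has five free serines after azole formation, and finishing dehydration without macrocyclase converts all five, one more than normal. Adding both enzymes together at that stage instead lets the ring close with a dehydration missing.

Your peptide has just two serines and no threonines, and both serines must be dehydrated to build the pyridine. There is no spare site to overreact, and a molecule that misses either dehydration cannot cyclize. The usual calculation applies.

1. Subtract four thiazoles at 20.026 Da each from 5600.600. That gives 5520.496 Da, which should agree with the intermediate you already checked.

2. Subtract two dehydrations at 18.011 Da each. The linear peptide should weigh 5484.474 Da, which you can verify if you saved some before cyclization.

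3. Take away the leader amide, 4200.100 Da, and the water lost on forming the pyridine, 18.011 Da. The neutral macrocycle comes to 1266.363 Da.

4. Add 1.007 per proton and divide by the charge. You get 1267.37 for the singly charged ion and 634.19 for the doubly charged ion. Extract them with windows of about 0.1 m/z.

5. Look for released leader, whose quadruply charged ion has a monoisotopic m/z of 1051.03. To see whether linear material remains, inspect roughly 100 m/z on each side of 1372.13, the modified precursor at the same charge.

6. Fragment the product to confirm the assignment. If you have an authentic sample of this scaffold, compare both its spectrum and its retention time.

The arithmetic cannot tell you how well the enzymes accept your design, so use the leftover linear peptide as a rough guide to conversion. Your present schedule is fine to keep.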